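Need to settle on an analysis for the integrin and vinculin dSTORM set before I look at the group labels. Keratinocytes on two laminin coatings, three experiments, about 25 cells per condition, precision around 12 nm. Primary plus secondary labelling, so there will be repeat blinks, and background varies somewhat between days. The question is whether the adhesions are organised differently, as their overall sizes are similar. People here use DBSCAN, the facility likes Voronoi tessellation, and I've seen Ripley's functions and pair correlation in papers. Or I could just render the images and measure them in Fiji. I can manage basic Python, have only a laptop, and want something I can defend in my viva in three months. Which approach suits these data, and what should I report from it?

I'd use pair correlation within adhesion masks. It needs no cluster threshold, normalises for density and runs on a laptop. If both proteins were imaged together, make their cross-correlation primary, because repeat blinks don't correlate between channels. Otherwise, use each autocorrelation.

1. Fix the plan in writing while blinded, including one primary outcome, such as mean correlation from 50 to 200 nm.
2. Correct drift, register channels, filter identically and merge localisations within about 30 nm across consecutive frames.
3. Mask adhesions using one rule. With SciPy's cKDTree, count pairs in 10 nm bins to 500 nm, normalising against random points in the same masks to correct for edges.
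4. Measure isolated antibodies on glass to estimate the residual blinking peak, and don't interpret autocorrelation below about 50 nm.
5. Average per cell, then compare coatings within each experiment, since background dilutes the amplitude.

Report curves, amplitude, decay length, localisation density, background and precision. Show all cells and the three paired experiment means, with the effect size and confidence interval. Your n is three, and localisations aren't molecule counts.

DBSCAN is a useful secondary description of discrete clusters if conclusions survive a parameter sweep. Voronoi handles varying density better, but also mistakes blinks for clusters. Ripley's functions add little here, and Fiji renderings are best for masks and figures.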